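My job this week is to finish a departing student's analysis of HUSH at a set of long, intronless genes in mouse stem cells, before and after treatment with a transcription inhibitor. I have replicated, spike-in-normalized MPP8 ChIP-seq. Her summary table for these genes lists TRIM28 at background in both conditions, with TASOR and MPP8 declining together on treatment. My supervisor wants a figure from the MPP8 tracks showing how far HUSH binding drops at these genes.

A hasty MPP8 result can get the direction of a HUSH change wrong where TRIM28 is bound, especially at LTR elements, because independent MPP8 can accumulate there as the complex departs. Does that apply to my genes? The table shows no TRIM28 in either condition, and TASOR declines along with MPP8. With the other partner absent and the two subunits agreeing, MPP8 is a reasonable proxy. I will calculate log2(treated/untreated) from normalized MPP8 signal for each gene, plot it with the replicate spread, and report reduced HUSH binding at these genes.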